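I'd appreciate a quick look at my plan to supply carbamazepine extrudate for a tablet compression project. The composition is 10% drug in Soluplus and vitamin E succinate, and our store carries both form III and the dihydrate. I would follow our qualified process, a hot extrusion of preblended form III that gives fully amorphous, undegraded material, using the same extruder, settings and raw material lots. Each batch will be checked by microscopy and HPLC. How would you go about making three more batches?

Make them just as you propose. Feeding order becomes an issue when you need the dihydrate to get rid of crystals at a low temperature. It does so when kneaded into previously melted polymer, and experience at the extruder is that blending it in beforehand throws that benefit away.

Your preblend, however, already comes out amorphous with the drug intact, and you are changing nothing about it. The dihydrate and another feeder would bring extra water and complexity with nothing to fix.

Weigh form III and the excipients to your existing formula, blend for the specified time, and calibrate the main feeder with that blend. Bring the barrel to its qualified temperatures and use the usual screw, speed and throughput. Discard the first material and collect once torque has leveled off. Sample across each batch, checking for crystals under polarized light and for content and impurities by HPLC. Then mill the passing batches as usual and send them for compression.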